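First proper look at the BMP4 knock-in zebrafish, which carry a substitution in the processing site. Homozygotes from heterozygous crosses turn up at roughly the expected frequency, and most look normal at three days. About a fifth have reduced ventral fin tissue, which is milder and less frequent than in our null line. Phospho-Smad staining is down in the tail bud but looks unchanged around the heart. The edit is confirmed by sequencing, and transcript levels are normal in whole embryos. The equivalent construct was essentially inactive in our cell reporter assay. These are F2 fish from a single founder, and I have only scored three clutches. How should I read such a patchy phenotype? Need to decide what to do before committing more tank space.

I would read this as a provisional hypomorph and keep the line at its present size. The likeliest explanation is that embryos still process some of the mutant BMP4, through the second cleavage site or proteases your reporter cells lack. Processing requirements can differ between tissues, and the ventral tail is particularly sensitive to reduced BMP signalling.

Alternatively, other BMPs may cover for it around the heart, or genetic background may be shifting penetrance. Three clutches from one founder cannot settle that.

- Start by staining nulls, knock-ins and wild-type siblings together for phospho-Smad. If the heart signal also survives in nulls, it tells you nothing about processing. If only nulls lose it, your allele retains activity there.
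- Cross knock-in carriers to null carriers. A hypomorph should be worse over the null than when homozygous, and this also makes linked recessive off-target mutations an unlikely explanation. Score about six clutches blind, then genotype.
- Inject matched, titrated doses of tagged wild-type and mutant mRNA, score ventralisation and blot for mature ligand. This tests processing in embryos, though overexpression can exaggerate residual activity.

These need only your existing adults and a few weeks. Record penetrance by parental pair, since large differences suggest modifiers. Expand if the allele is consistently intermediate, ideally after another outcross and with a second founder. Otherwise, freeze sperm and keep one tank.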